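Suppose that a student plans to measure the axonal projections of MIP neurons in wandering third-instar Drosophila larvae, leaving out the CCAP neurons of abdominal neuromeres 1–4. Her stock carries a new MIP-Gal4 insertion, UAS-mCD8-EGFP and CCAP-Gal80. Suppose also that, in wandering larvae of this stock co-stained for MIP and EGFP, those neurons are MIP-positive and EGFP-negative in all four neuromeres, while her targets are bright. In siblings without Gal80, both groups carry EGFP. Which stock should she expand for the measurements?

She should expand the stock she has. A Gal80 line is judged by whether it removes the reporter from the unwanted cells, with the driver in use and at the stage to be scored.

The choice deserves a moment's thought because CCAP-Gal80 can fall short. In wandering third-instar larvae, it is known to leave some MIP-Gal4-driven EGFP in the CCAP neurons of abdominal neuromeres 1–4, where Burs-Gal80 and Pburs-Gal80 suppress the reporter. Someone designing a cross without any staining to go on would therefore start with one of those bursicon lines. Their advantage is unproven for other insertions, however, and gives no reason to overrule a direct check.

This student's staining is that check. The MIP signal shows that the cells are present, the siblings show that her driver labels them, and their lack of EGFP shows that CCAP-Gal80 suppresses it in every required segment. Her targets keep their label. Rebuilding the stock would cost generations and gain nothing, so she keeps CCAP-Gal80 and begins measuring projections.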